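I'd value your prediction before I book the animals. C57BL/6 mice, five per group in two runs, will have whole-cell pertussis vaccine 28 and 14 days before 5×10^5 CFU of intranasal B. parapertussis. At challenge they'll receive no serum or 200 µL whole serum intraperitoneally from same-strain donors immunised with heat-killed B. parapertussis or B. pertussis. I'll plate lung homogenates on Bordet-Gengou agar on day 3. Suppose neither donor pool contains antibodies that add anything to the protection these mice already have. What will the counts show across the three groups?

Your plates will respond to viable bacteria left in the lungs, so with no useful antibody in either pool, a difference would need something else in the serum to alter survival or recovery.

The obvious candidate is complement and other ordinary serum proteins, which your no-serum group doesn't receive. However, 200 µL is roughly a fifth of a mouse's plasma volume, absorbed gradually into an animal that already has normal complement. To shift counts appreciably, those components would have to be limiting, and a modest, transient top-up is unlikely to matter. The O antigen of B. parapertussis also protects it against complement, and same-strain serum should provoke little inflammation.

Transferred antibody could also clump or kill bacteria during homogenisation, lowering colony counts without protecting the mouse. That would need to remove well over half the colonies to stand out from ordinary scatter, which is unlikely after dilution through the animal and into cold buffer.

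Finally, vaccination could hide differences by driving every group to the detection limit. That would require near-complete clearance by day 3, whereas whole-cell pertussis vaccine gives only partial cross-protection against this organism.

I would therefore expect substantial, overlapping lung counts in all three groups, with means probably within a few-fold of one another and no consistent ordering across the two runs. Serum alone should not produce a convincing false benefit. A clear, repeated drop with either pool would be evidence against your supposition, and you can book the animals on this design.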